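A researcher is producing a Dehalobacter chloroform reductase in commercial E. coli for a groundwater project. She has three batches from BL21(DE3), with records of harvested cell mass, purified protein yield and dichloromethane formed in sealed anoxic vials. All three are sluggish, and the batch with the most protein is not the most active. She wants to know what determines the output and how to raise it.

Let E be enzyme per amount of cells, f the fraction holding cobalamin, and k the activity of that loaded fraction. While the rate is steady, product per amount of cells after time t is

P = E × f × k × t.

Yield measures only E. Strong T7 expression can raise E while leaving f low, and poor folding or missing iron-sulfur clusters lower k. Systems must therefore be ranked by P.

The larger practical gain comes from starting with trc in DH5α. With plasmids held constant, this host can give severalfold more product than BL21(DE3), and it remains useful on native B12 uptake alone. Next, raise f with btuCEDFB on high-copy pRSFDuet. Expect roughly a doubling, although DH5α has no polymerase for that vector's T7 promoters. The evidence is slim, so confirm both choices using matched plasmids across hosts and an empty helper.

To separate the terms, purify anoxically and calculate f = moles of cobalt / moles of enzyme. Specific activity equals f × k, so dividing it by f estimates k. If k is constant between preparations, loading probably explains their differing specific activities.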